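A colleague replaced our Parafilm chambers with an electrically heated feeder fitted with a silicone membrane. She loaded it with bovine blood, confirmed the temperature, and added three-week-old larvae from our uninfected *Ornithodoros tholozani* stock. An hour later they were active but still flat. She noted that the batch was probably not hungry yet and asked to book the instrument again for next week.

The new instrument still puts a barrier between the blood and larvae that appear too small to attach, so waiting is unlikely to help. She should immerse them, since they can survive and engorge in the blood itself. While they are 14–32 days old, she should place five per microcentrifuge tube in 100 µL of heparinized bovine blood and leave them overnight at 35°C. Afterwards, she should rinse them three times in phosphate-buffered saline, dry them on tissue, and give each engorged larva its own ventilated tube for moulting.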